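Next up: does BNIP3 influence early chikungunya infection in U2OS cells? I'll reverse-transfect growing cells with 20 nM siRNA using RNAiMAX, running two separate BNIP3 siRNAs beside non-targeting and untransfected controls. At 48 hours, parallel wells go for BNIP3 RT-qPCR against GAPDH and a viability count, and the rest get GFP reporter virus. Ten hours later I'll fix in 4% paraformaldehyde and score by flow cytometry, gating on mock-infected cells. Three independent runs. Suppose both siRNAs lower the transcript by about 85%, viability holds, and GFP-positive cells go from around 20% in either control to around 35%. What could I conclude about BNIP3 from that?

Let's follow a cell through this. It settles while taking up lipid and RNA, then divides for two days as its BNIP3 message falls. Could transfection itself alter its susceptibility, through stress or interferon? The non-targeting and untransfected cells both give 20%, so any such effect is small. A sequence-specific off-target effect would have to give the same rise with two different siRNAs, which is unlikely.

Is the cell actually short of BNIP3 when the virus arrives, and otherwise comparable? We have measured only RNA, but BNIP3 protein turns over fairly quickly, so an 85% reduction at 48 hours should deplete it, and silencing will easily last ten more hours. The parallel count would reveal a large loss of cells that changed the dose per cell. It would need to be large, too: on a rough Poisson estimate, going from 20% to 35% means going from 0.22 to 0.43 successful infections per cell, nearly double.

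Now the virus binds, enters an endosome, fuses and begins replicating, with GFP accumulating over the next several hours. The earliest infected cells may release progeny by roughly six to eight hours, so could we be measuring spread? Their neighbours would have only a few hours to turn green before fixation, so we are mostly counting the first round. At 20 to 35%, we are also well below saturation.

We can reasonably conclude that BNIP3 limits early chikungunya infection in U2OS cells, since depleting it raises the fraction of detectably infected cells about 1.75-fold. Because GFP requires entry, translation and RNA replication, the result doesn't tell us which of those steps is affected, or whether BNIP3 acts directly. Bypassing entry by transfecting viral RNA would be a sensible next step for locating the effect.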